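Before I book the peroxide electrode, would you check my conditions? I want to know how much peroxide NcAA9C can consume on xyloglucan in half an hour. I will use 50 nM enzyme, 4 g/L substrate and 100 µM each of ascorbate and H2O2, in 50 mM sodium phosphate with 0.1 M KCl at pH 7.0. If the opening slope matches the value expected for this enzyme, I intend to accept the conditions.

Replace the phosphate with MOPS. Under your conditions, phosphate makes NcAA9C inactivate sooner, and it slows copper reduction by ascorbate about tenfold. The opening slope stays normal, so your check would approve a buffer that cuts the enzyme's working life short. Record the whole curve as well as its start. If it levels off with peroxide remaining, add fresh enzyme, since renewed consumption identifies inactivation rather than reagent depletion. Book the electrode, keep your other concentrations, and run the full half hour in 50 mM MOPS at pH 7.0.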